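When a score rises with some incidental trait, groups that have more of the trait are credited with more of whatever the score is named for.

In brain imaging, water diffusivity is used to indicate white matter damage. Large fluid-filled ventricles possibly raise it by contaminating the image, while also diluting spinal fluid proteins. Low protein could thus appear linked to damage through anatomy alone.

In learning experiments, choosing the worse of two options counts as exploration. Once rewards reverse, people who cling to their former favourite keep making that choice, so the most habit-bound participants can be ranked as the most adventurous.

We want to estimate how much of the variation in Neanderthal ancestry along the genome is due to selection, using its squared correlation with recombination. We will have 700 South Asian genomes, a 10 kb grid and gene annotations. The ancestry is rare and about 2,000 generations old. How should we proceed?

The parts correspond as follows.

- Called ancestry is the score, like diffusivity or exploration.
- Tract length is the incidental trait, like ventricle size or habit.
- Low-recombination regions are the flattered group, since longer tracts are easier to find.

This probably lowers the correlation. If it goes negative, squaring would pass an artifact off as selection.

For such ancestry, fine-scale signs depend on caller and threshold. Maps agree weakly at tens to hundreds of kilobases, and well only beyond several megabases. So use several callers, with both posterior means and thresholded calls, and decompose each map with maximal overlap Haar wavelets. Square the recombination correlation only at scales where the versions agree, check gene density, and report a rough lower bound.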